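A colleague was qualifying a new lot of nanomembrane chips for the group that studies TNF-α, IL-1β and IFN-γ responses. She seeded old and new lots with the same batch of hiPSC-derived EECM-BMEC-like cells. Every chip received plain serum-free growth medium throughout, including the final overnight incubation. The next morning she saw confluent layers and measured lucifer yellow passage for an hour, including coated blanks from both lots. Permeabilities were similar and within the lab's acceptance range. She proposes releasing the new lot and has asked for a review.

Her comparison is appropriate, and the permeabilities can be read as ordinary baseline values.

These cultures need special care when they are exposed to the three cytokines together. Overnight, about 25 pg/ml of each can disrupt most barriers, and 50 to 100 pg/ml can remove cells, so a borrowed ng/ml dose makes other readouts hard to interpret. Her chips received only growth medium. There was no stimulus to overshoot, and a cytokine titration would add nothing to this lot check.

The sign-off should follow the normal steps.

1. Confirm from her record that both lots had the same coating, seeding density and culture time, and attach her observations of the live layers.
2. Verify each system permeability using Ps = Ct·V/(Ci·t·A). Here Ct is the dye concentration in the collected sample, V is its volume, Ci is the starting dye concentration, t is the assay duration and A is the membrane area. Using cm³, minutes and cm² gives cm/min.
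3. Remove the support's contribution with 1/Pe = 1/Ps − 1/Pm. Each lot must use Pm from its own coated blanks. This is the most important detail here, since a difference between membranes could otherwise be attributed to the cells.
4. Plot every chip by lot. Resting layers of this kind should be near 0.4 × 10⁻³ cm/min, with values up to 0.6 × 10⁻³ cm/min considered tight. Those guide values come from one line and platform, so the lab's established range is the better acceptance test.
5. Account for all seeded chips, including any that broke or could not be assayed, because those also bear on lot quality.

Provided the arithmetic and chip count are in order, release the lot as she proposes. No additional experiment is needed for that decision.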